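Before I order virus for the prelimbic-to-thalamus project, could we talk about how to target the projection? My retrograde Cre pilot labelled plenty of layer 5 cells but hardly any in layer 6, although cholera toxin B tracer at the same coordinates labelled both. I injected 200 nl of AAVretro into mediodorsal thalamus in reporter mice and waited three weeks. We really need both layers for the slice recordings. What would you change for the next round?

I'd change the virus. AAVretro is known to label layer 6 corticothalamic cells poorly, and your CTB shows that the coordinates reach their terminals, so more volume or time is unlikely to fix it.

1. If you only need to identify cells for patching, use fluorescent CTB or red retrobeads. About 200 nl of 0.5% Alexa-conjugated CTB, with slicing five to seven days later, should show both layers in live tissue.

2. If you need Cre, my first choice would be glycoprotein-deleted rabies carrying Cre, with its native coat rather than EnvA, because it enters layer 6 cells well. Record within about a week with standard SAD B19, or use the less toxic N2c or double-deletion versions for longer experiments.

3. If rabies isn't practical, keep AAVretro for layer 5 and use Ntsr1-Cre mice with a local Cre-dependent AAV for layer 6, adding CTB to confirm the projection. Check prelimbic expression first, as it can be sparser than in sensory cortex.

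I wouldn't count on CAV2-Cre, which can also miss layer 6.

Before buying a full batch, test an aliquot in two or three mice alongside CTB and count the fraction of CTB cells labelled in each layer. Record some cells from tracer-only mice too, to check that the virus hasn't altered their physiology.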